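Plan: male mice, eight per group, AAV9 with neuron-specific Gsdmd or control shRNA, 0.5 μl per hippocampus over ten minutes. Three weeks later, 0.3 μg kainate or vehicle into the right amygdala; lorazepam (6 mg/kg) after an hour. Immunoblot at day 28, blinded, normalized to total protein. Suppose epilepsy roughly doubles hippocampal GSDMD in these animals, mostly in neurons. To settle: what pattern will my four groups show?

Your blot will report GSDMD from every cell in the dissected hippocampus, while the shRNA acts only in transduced neurons. Microglia, vascular cells and neurons beyond the injection's reach will therefore leave a residual signal. To hide the knockdown, these cells would have to supply nearly all of the increase. You are supposing that it is mostly neuronal, and 0.5 μl of AAV9 can cover much of the dorsal hippocampus, with expression well established by three weeks. This should make the reduction partial without erasing it.

The control virus could also shift the baseline through needle injury, inflammation or off-target silencing. However, all four groups receive surgery and virus, and the acute injury has weeks to subside. The effect would have to rival the epilepsy response, or differ substantially between hairpins, to rearrange the groups. That is unlikely at a well-tolerated titre.

If the knockdown did nothing, both kainate groups would sit at about twice their vehicle counterparts, so failure would look different from success. Compare the same side and region throughout, since the kainate is unilateral, and quantify the full-length band near 53 kDa separately from the cleaved fragment near 31 kDa.

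I expect a rise with epilepsy that is blunted by Gsdmd shRNA. Setting control shRNA with vehicle at 1, control shRNA with kainate should be highest, at about 2. As rough estimates, Gsdmd shRNA with vehicle should be 0.7 to 0.9, and Gsdmd shRNA with kainate 1.1 to 1.5, depending on coverage. The clearest evidence of knockdown will be the gap between the two kainate groups. The vehicle groups may be hard to distinguish because resting neurons have relatively little GSDMD to lose.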